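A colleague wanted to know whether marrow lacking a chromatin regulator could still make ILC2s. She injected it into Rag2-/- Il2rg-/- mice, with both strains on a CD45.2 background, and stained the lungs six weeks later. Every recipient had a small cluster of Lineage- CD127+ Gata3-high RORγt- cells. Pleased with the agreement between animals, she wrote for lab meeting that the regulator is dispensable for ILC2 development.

Her conclusion is premature. Rag2-/- Il2rg-/- lungs can retain immature cells with exactly this phenotype, and CD45.2 cannot separate them from the graft. A steady host background would also agree between animals. Those host cells lack ST2 and CD25, so she should require both markers, confirming that the gate is essentially empty in identically conditioned, untransplanted hosts and populated after wild-type transfer. Labs differ in whether they detect this background, so she must measure her own colony's. Only double-positive cells clearly above it would support her claim.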